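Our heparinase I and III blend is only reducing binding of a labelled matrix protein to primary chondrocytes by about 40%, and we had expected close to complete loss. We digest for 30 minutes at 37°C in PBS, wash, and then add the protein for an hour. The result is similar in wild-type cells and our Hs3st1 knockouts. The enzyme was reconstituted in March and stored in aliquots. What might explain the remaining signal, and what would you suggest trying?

My best bet is that the protein also binds something else, since chondrocytes are rich in chondroitin sulfate, collagens and integrins. Incomplete digestion comes next. The Hs3st1 result doesn't separate these, because those cells still make HS.

To tell quickly, stain digested and mock-treated cells with 10E4, which should disappear, and 3G10, which detects the digested stubs.

1. If 10E4 is gone, look for other partners. Compare heparinase, protease-free chondroitinase ABC (about 0.1 U/mL for an hour) and both together. If binding survives both, try EDTA for integrins, and excess unlabelled protein to check that it is specific.
2. If 10E4 persists, fix the digest. Plain PBS lacks the calcium these enzymes prefer, and stored aliquots can fade. Compare old and fresh enzyme at about 10 mIU/mL each for one to two hours in HEPES-buffered saline with 2 mM calcium and 0.1% BSA. You can also check activity by following absorbance at 232 nm with HS as substrate.
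3. If you bind at 37°C, new HS and protein uptake can add signal during that hour, so bind on ice.

Subtract unstained background, and use cells soon after isolation or plating, before matrix accumulates. If the result stays ambiguous, knock down Ext1. A similar drop with HS demonstrably gone would mean that 40% is simply its real contribution.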